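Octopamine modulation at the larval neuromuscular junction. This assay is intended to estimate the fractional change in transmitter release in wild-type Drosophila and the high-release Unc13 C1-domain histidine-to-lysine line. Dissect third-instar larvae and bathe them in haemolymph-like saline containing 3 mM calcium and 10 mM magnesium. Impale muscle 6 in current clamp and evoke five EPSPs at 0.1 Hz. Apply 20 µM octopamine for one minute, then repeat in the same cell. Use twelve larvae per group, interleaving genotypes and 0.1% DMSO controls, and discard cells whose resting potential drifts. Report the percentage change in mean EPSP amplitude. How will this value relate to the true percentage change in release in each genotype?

An EPSP is proportional to release only while it is small relative to the driving force. At 3 mM calcium, even with 10 mM magnesium, muscle 6 is likely to depolarize by roughly 40–50 mV out of an available 60–70 mV. Additional quanta then add progressively less voltage.

In a simple steady-state model, an EPSP occupying a fraction f of the driving force turns a fractional release increase x into a voltage increase of x(1−f)/(1+fx). As a rough illustration, 30% more release gives about 9% at f = 0.65 and 5% at f = 0.8. The high-release mutant should be at least as compressed as wild type. Vehicle controls and stable resting potentials do not correct this.

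Release probability may also be near its ceiling in the mutant at this calcium concentration. That would make the true increase small, and these recordings could not separate it from voltage compression.

The percentage EPSP change will therefore underestimate any increase in release in both genotypes, probably severalfold and more in the mutant, which could falsely appear insensitive to octopamine. Two-electrode voltage clamp should be used, with miniature currents measured before and after treatment to obtain quantal content. Lowering calcium to roughly 0.4–0.75 mM, with a condition matching baseline release between genotypes, would leave room for enhancement. Correction for nonlinear summation alone is unreliable this close to saturation.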